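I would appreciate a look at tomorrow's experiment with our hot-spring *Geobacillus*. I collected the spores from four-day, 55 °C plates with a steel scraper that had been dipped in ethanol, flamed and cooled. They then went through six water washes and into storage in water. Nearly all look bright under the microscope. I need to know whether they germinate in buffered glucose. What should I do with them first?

Most people would begin with heat activation, and that is right for your stock. It goes wrong when *Geobacillus* spores have already been soaked in ethanol, because the two treatments in that order nearly eliminate sugar-triggered germination, although each works alone. Your ethanol burned off the scraper before it touched any spores.

Heat the suspension at 100 °C for 30 minutes and put it on ice. Then incubate at 55 °C with and without 100 mM glucose, comparing the proportion of grey and dark spores at the start and four hours later.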